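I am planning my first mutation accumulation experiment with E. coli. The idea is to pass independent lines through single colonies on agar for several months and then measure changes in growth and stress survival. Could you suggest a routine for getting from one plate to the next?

Resuspend the entire colony at every transfer, and propagate from that mixture. Touching just one spot makes position part of your experiment: in MG1655 on LB agar, repeated center picks give slower-growing, more stress-tolerant lines than edge picks, even though every passage goes through one cell. A mixed suspension represents all regions in proportion to their cell numbers.

To make the choice of colony random, mark the plate before you spread it. At the same colony age each day, lift all of the one nearest your mark into PBS, mix well, dilute, and spread for single colonies.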